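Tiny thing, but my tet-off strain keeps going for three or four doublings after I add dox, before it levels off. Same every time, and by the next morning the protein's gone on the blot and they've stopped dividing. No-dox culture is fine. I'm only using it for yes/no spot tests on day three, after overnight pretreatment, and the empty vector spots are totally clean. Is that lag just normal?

Yes, that lag is normal. Dox shuts off new transcription, but the existing mRNA and protein still have to decay or be diluted by division. Three or four doublings would dilute even a completely stable protein eight- to sixteenfold, and many essential proteins have to fall that far before growth suffers.

Your overnight pretreatment already covers the lag. The protein is gone by the time you spot, the cells have stopped dividing, and the clean empty-vector spots show that neither leftover protein nor leaky expression is enough to give growth by day three. For a yes/no test, carry on as you are.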